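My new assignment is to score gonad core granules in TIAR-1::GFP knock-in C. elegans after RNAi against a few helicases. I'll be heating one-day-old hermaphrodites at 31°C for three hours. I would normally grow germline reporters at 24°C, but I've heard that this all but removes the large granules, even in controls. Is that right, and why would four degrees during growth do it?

Yes, it's right. I should expect large core granules in about nine of ten controls grown at 20°C, and in fewer than one of ten grown at 24°C, with some others making small ones. I can't blame the tag, because the loss also shows with CGH-1 staining in untagged worms.

As for why, somatic hsp-16.2 still switches on normally and oocytes can still make granules, so the likeliest reading is that the animal senses heat and something has changed locally in the core. Perhaps growing up warm acclimates the worms, or perhaps a seven-degree rise is too mild a push where eleven degrees is enough. Both ideas predict the same outcome in my design.

For my job, the danger is that nearly empty control cores would leave no room to see a knockdown reduce granules. I'll image straight after heating, grade cores as large, small or none, and keep oocytes in their own column. Every RNAi group, including the empty-vector control, will live at 20°C from hatching.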